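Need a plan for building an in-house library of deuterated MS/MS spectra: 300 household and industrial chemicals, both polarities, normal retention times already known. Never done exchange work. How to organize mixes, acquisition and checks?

I'd run about 20 mixes of 15 compounds, after a pilot with ten familiar standards spanning zero to several exchangeable hydrogens. Include late surfactants to check their retention shifts, which may vary by column.

- Keep isomers in separate mixes, and space compounds within 10 Da of each other at least a minute apart. Start near 1 µg/mL in acetonitrile/D2O, adjusting for response.
- Keep your column and gradient, substituting D2O and, if you use methanol, MeOD. Acetonitrile needn't be deuterated. Ordinary 0.1% formic acid is usually acceptable, though deuterated additives improve exchange. Flush the lines, then equilibrate for 20 column volumes.
- For n exchangeable hydrogens (generally on O, N or S), add (n+1) × 1.0063 to the usual protonated mass, or (n-1) × 1.0063 to the deprotonated mass.
- Acquire each polarity separately, using full scan plus MS/MS with an inclusion list, a 1 m/z isolation window and three collision energies, such as 10, 20 and 40 eV.
- Start with ±0.4 min windows for gradient peaks. In MeOD, long-chain surfactants from a final methanol hold can elute many minutes early and bunch together. Spread them across mixes, and acquire all hold peaks from two minutes before the gradient ends to beyond their normal times.
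- Run a blank and the pilot mix every ten injections. Falling deuterium incorporation usually means moisture, so keep bottles capped.
- Accept spectra with mass error below 5 ppm, plausible retention (allowing for those shifts) and a clean precursor. Record observed and predicted exchange, since some carbon sites exchange too.

Run the same mixes in ordinary solvents first, to get matched spectra and avoid wasting D2O on compounds that don't ionize. Reinject ambiguous ones individually.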